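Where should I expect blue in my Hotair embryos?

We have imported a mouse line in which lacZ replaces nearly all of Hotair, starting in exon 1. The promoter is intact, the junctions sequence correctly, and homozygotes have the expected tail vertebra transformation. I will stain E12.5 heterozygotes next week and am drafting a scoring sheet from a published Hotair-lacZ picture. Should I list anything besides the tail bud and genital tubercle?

Best answer: Add "no specific staining", and expect that or very little. Near-complete Hotair replacement gives the vertebral phenotype yet fails as a reporter, despite the promoter. The faithful pattern belongs to a smaller replacement starting in exon 2, so check which allele your picture shows. First stain a few heterozygotes beside wild types and a proven lacZ line. If only that line stains, while wild types contain the RNA, map expression by in situ hybridization or an exon 2 allele. Keep yours for phenotyping. Direct evidence of this failure comes from Hotair alone.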